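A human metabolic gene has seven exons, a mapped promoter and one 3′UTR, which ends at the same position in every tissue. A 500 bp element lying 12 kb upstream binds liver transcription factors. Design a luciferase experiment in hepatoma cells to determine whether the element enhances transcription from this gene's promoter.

Model answer. A reporter exchanges some native steps for very efficient ones, which can conceal regulation of those steps. In genes with alternative 3′UTRs, an enhancer may improve cleavage at a weak proximal polyadenylation site, yet seem inactive in a vector whose SV40 site already processes nearly every transcript. Such genes call for testing both sites and measuring endogenous isoforms.

This gene, however, has a single 3′ end, with no proximal alternative to favour, and the question concerns transcription. The standard assay is suitable. Clone the native promoter into an ordinary SV40 late poly(A) luciferase vector, with and without the element. Transfect equimolar amounts with a Renilla control, repeat on independent days, and report the ratio of normalized activities as the transcriptional effect.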